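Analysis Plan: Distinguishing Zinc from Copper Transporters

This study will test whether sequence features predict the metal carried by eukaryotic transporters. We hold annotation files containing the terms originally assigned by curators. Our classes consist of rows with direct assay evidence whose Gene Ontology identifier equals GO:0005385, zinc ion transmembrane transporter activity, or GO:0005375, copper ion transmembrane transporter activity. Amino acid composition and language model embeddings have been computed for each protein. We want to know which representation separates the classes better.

An evidence code supports the link between a protein and a term, and says nothing about links between terms. This matters when a class is expanded to a term's descendants. In the 2025-03-16 release, for example, expanding amino acid transporters (GO:0015171) brings in glutamate-gated ion channels (GO:0004970), which do not carry glutamate. Classes built that way need their contributing terms read and any misplaced branches subtracted.

Our classes use exact matches to two directly assigned terms, and both definitions require the metal to cross a membrane. No is_a link is followed, so there is no branch to remove. We will use the standard procedure.

1. We will record the annotation release, discard rows with a NOT qualifier, and merge repeated rows for each accession.
2. We will set aside proteins annotated to both metals and list them separately, since the task is binary.
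3. We will tabulate each class by organism and protein family to describe its coverage. Exact matching omits proteins annotated only to more specific terms, and we will state that limitation.
4. We will cluster proteins by sequence similarity and assign whole clusters to five folds, balancing the classes as far as possible. This keeps close homologues from appearing in both training and test data.
5. We will fit a regularized logistic regression to each representation using the same folds. Scaling and tuning will use training data only.
6. We will retain statistical outliers in the main analysis, because an unusual protein is not necessarily mislabelled. Any sensitivity analysis will remove them from training folds only, as dropping difficult test cases can inflate scores.
7. We will report balanced accuracy for every fold, together with its mean and spread. A difference between representations that is small relative to the variation between folds will be treated as inconclusive.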